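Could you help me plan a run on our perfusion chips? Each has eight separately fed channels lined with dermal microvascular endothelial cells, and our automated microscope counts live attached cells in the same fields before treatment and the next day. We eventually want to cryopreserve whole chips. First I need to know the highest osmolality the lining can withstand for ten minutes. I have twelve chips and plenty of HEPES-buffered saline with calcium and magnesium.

Most people would start by perfusing ever stronger sucrose, hoping to avoid ionic injury. Yet sucrose can be harsher on adherent endothelium than nominally equivalent NaCl, so that design could blame volume for damage that depends on the solute. Reports are inconsistent, and your own chips should settle whether it applies.

Give every chip an isotonic control and paired sucrose and NaCl channels. Across the chips, cover 500 to 4000 mOsm/kg at intervals of 500, with replicates. For the 1500 pair, supplement your saline with about 375 g sucrose or 38 g NaCl per kilogram of water. Verify the matches by osmometry.

Expose for ten minutes, rinse all channels identically, and count after 24 hours in medium. Express each final-to-initial count ratio relative to the control's, then plot the solutes separately.

Agreement supports a volume effect. If they differ, remeasure the solutions and search your images for detachment, since viscous sugar might strip cells, although that explanation is unproven. Adopt an osmolality at which both curves remain high, and validate it through complete cryoprotectant loading and washout.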